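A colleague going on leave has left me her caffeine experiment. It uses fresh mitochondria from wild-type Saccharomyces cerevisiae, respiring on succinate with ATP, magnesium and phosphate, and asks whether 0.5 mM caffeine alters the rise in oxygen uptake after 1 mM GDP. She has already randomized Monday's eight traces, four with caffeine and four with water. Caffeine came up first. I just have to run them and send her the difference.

Her randomization won't protect this comparison. A fresh preparation can respond to GDP with a roughly 2.3-fold rise once, then settle near 1.25-fold for hours. In relative increments, inactive caffeine would score 5, 1, 1 and 1 against four ones for water. I'd be telling her it doubles the response.

I'll put an untreated GDP trace ahead of her schedule and mark it now for separate reporting. After 15–30 minutes I'll begin water controls, taking each response as the GDP rate minus its own baseline. Once two successive responses agree as closely as our replicates normally do, I can start caffeine and water in balanced order. Only those runs enter the difference, and I'll add repeats if four each are too few for an increment near 50 nmol O/min/mg. A last water trace will test whether the plateau survived, and I'll note times since isolation throughout.

The drop has only been described for one strain in one laboratory. My extra traces will show whether ours behaves the same way.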